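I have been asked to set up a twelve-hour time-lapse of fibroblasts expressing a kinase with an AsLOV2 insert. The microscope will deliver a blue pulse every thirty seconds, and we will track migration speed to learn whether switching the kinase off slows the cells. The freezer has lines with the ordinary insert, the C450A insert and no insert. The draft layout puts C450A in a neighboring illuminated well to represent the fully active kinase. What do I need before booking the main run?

I should run the C450A and insert-free lines through the entire pulse program, beside foil-wrapped duplicates, before letting C450A represent anything.

My reason is that AraC with this mutant insert, in E. coli, is active in the dark and goes off under 16 hours of steady blue light at roughly 6 W/m². I can't say whether that carries over to a kinase, to mammalian cells or to pulses. It does mean that the genotype alone is too little to go on. If both insert lines slowed down in the draft layout, I would be tempted to blame phototoxicity and might throw away real switching.

First, I will seed replicate dishes of both lines at equal density. Separate dishes will be easier to shield than neighboring wells.

Second, I will wrap half in foil, allowing for gas exchange, and put them in the same stage incubator as the exposed dishes.

Third, I will use the real objective, power, pulse length and interval for all twelve hours. A ten-minute preview would only tell me about ten minutes.

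Fourth, I will unwrap at the end and measure speed in every dish over the same short window, using red transmitted light. The exposed dishes will keep receiving pulses, and the others will get none.

Fifth, I will compare each line with its own dark duplicate. If only C450A changes, it fails as a light-insensitive control. If both change, I need to sort out the general effect of illumination and repeat the test. If neither changes, I can use C450A for this particular program.

Whichever way that goes, the main experiment gets its dark-state reference from cells that receive no blue light. I will book one night for the pilot and add dark dishes of the ordinary-insert line to the main run.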